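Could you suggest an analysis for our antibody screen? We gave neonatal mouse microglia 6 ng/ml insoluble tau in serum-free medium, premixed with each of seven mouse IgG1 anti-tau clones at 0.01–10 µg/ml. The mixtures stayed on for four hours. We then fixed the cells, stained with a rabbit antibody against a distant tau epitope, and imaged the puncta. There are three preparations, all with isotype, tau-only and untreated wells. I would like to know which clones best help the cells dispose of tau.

Look for the clones that lower staining. Your puncta represent uptake minus degradation, and Fcγ receptor engagement speeds lysosomal clearance, so a good IgG1 may leave about half the control signal. Without that engagement, complexes apparently still enter but linger, and staining can double. Picking the brightest wells could therefore select your worst clearers.

1. Confirm that control tau is well above background at four hours.
2. Calculate S, the above-background tau spot area per viable cell.
3. Within each preparation, calculate 1 − S(clone)/S(isotype) at every dose. Favour consistently high values.
4. Retest hits with anti-CD16/CD32, added 1.5 hours ahead and titrated to about 3 µg/ml. A rebound argues against the clone simply hiding the detection epitope.
5. Titrate bafilomycin A1 from an hour ahead, with and without antibody. Rescue supports lysosomal involvement, although basal degradation is inhibited too.
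6. Confirm acidic delivery with pHrodo-labelled antibody, including wells without tau.

The evidence for this pattern comes from few antibodies in one culture system, so let these controls confirm the direction in yours.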